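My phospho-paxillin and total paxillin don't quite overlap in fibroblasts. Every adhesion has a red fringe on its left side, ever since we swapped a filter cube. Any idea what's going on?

This is almost certainly a channel registration shift from the new cube. A slightly tilted dichroic or wedged emission filter displaces one image sideways. Real differences in paxillin phosphorylation would follow each adhesion's orientation relative to the cell edge, so they wouldn't always fall on the left.

To confirm it, image 0.1 to 0.5 µm multicolor beads, such as TetraSpeck, with your usual objective and cubes. Alternatively, label one paxillin primary with two differently colored secondaries. Then let the pattern guide the fix:

- If the shift is uniform, reseat the cube and check that its filters sit flat and face the right way. Correct any remaining offset with a subpixel translation in Fiji.
- If it varies across the field, calculate an affine correction from the beads.
- If it changes each time you switch cubes, have the cube mounting and turret detent checked, because a fixed correction won't hold.

For a permanent solution, ask for a zero pixel shift filter set, or use a multiband dichroic and emitter with switched excitation.

Your existing images should be recoverable if the offset is stable. Apply the bead correction to everything acquired since the swap, and rerun any ratios or colocalization measurements, since even one pixel matters in something as narrow as an adhesion. Avoid aligning the two paxillin channels to each other, which could erase real differences.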